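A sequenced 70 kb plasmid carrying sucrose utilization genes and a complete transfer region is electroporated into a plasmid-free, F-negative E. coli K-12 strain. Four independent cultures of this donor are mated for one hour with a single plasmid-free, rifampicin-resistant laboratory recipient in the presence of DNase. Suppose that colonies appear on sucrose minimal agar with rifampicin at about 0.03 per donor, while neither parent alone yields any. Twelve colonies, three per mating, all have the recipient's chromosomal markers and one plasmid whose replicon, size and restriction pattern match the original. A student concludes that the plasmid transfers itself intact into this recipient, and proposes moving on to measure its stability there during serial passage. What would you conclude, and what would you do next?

Could those colonies have arisen without the plasmid moving itself? The selection asks only for sucrose use and rifampicin resistance, so a resistant donor mutant would pass. But such mutants typically occur at around one in a hundred million cells, far below 0.03, the donor alone gives none, and all twelve isolates have the recipient's chromosomal markers. Recipient mutants would not explain the plasmid.

The mixed plates do differ from the single-parent plates in another way, since donors could split sucrose and feed neighboring recipients. That might give background growth, but it would not give twelve out of twelve colonies carrying the right plasmid. Mating could also continue on the agar and inflate the frequency attributed to one hour. That would matter for a rate measurement, whereas the student claims only that transfer occurs.

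So the DNA moved, and the question becomes what moved it. Uptake of free DNA is implausible with DNase present, especially at this size and frequency. Transduction would need a phage for which there is no evidence, working with extraordinary efficiency. Mobilization by a helper would be a serious alternative in a natural isolate, but this plasmid was electroporated into a plasmid-free, F-negative K-12 strain. Its own complete transfer region is the only apparent conjugation machinery available.

Did it arrive intact? Selection on sucrose could recover a deleted derivative that kept those genes, but replicon, size and restriction pattern all match across four independent matings. Those checks could miss a point mutation or tiny deletion, though nothing suggests one, and resequencing would be very unlikely to change the next experiment.

None of the alternatives holds up, and I am very confident that the plasmid transfers itself into this recipient without detectable rearrangement. Whether it persists there remains open, because so far we have selected for its presence. I would go on as the student proposes, passaging transconjugants from the four matings without sucrose selection and following the fraction of cells that retain the plasmid over generations.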